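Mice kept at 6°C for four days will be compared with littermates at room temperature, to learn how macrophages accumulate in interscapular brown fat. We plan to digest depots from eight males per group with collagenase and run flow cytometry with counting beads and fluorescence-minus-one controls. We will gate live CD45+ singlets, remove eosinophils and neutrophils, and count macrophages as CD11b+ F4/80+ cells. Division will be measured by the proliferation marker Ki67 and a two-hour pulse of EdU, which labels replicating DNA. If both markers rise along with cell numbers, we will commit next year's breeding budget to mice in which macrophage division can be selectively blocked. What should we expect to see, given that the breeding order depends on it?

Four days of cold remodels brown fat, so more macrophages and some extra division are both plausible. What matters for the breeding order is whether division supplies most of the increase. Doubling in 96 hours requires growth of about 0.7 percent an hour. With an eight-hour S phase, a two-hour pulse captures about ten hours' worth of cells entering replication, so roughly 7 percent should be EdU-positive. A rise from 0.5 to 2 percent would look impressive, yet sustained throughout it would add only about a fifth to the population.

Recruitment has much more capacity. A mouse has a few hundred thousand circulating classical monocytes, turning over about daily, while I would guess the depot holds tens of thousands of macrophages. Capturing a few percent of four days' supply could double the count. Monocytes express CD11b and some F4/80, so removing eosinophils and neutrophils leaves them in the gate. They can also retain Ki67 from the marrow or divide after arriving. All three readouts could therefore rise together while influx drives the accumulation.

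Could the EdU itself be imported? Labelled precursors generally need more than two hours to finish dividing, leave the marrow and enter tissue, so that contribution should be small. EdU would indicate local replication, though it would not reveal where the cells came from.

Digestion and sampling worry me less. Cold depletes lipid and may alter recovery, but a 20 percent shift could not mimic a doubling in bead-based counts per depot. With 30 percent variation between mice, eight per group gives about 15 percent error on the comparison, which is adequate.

The sums do assume that the labelled cells belong to the accumulating population. If monocytes pass this gate, what else does? Monocytes also produce dendritic cells, which can carry both CD11b and F4/80. A fifth of the gate labelling at 20 percent would give 4 percent overall without one macrophage dividing.

Arithmetic cannot tell me whether that happens here, and the rest comes from what has been measured experimentally in the tissue. In cold brown fat, monocyte-derived dendritic cells expand, and proliferation appears mainly in dendritic cells, with little in the accumulating macrophages. That picture rests on transcripts and is thinly supported.

Expect counts and both markers to rise, probably with dendritic cells supplying most of the cycling. Run the experiment with Ly6C to remove monocytes, CD64 and MerTK together to define macrophages, and CD11c, MHCII and CD209a to identify dendritic cells among the rest. Order the mice only if macrophages alone incorporate enough EdU to explain much of their gain. I am moderately confident that they will not.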